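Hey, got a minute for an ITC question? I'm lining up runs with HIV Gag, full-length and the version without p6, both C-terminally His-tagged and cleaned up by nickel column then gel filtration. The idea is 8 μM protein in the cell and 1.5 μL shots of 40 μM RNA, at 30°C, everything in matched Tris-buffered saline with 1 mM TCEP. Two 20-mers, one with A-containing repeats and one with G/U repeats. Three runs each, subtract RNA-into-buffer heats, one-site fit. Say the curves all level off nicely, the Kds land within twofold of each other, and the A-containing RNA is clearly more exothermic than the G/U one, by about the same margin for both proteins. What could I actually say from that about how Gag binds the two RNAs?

I'll picture this as a Gag molecule. I come off gel filtration, wait, and then spend roughly an hour being stirred at 30°C. TCEP keeps my cysteines reduced, and there is no EDTA to strip my zinc. Some of my neighbours may aggregate, but they face the same wait before either RNA, so that is unlikely to create a reproducible sequence difference.

When RNA arrives, I grip it mainly through my nucleocapsid domain. Does my His tag join in? In Tris near neutral pH or above, it is mostly uncharged and a feeble competitor with my basic zinc-finger region. Removing p6 also moves the tag much closer to that region, yet the enthalpy gap stays the same. I wouldn't blame the tag.

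During the early shots, RNA is scarce, so I probably share a 20-mer with other Gags and may touch them. I may also unstack bases or exchange protons with Tris, which has a large ionisation heat. The RNA-into-buffer run removes none of this. These contributions could be several kcal/mol and could account for much of the gap. They are real parts of forming the complex, though, so they limit the structural explanation while leaving the measured difference intact.

Back at the bench, I'd say that Gag binds both RNAs with similar apparent affinity, that complex formation with the A-containing RNA is more exothermic in this buffer, and that p6 is not needed for the difference. Twofold in Kd is only about 0.4 kcal/mol, so a much larger enthalpy advantage must be offset by less favourable entropy, provided the fitted stoichiometries are comparable. I wouldn't claim tighter binding, selectivity or extra hydrogen bonds to adenine. To explain the extra heat, I'd repeat in a buffer with a different ionisation enthalpy and compare the sizes of the complexes.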